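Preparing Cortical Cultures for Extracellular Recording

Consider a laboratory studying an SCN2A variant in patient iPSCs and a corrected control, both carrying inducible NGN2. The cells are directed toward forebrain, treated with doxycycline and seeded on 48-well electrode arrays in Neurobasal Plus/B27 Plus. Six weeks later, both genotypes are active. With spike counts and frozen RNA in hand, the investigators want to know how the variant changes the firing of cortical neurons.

These recordings come from neurons whose regional identity was still adjustable at seeding. Immediate Plus exposure shifts such cells posteriorly despite forebrain patterning, yet they go on firing. Test the RNA for raised HOXA1 and reduced TBR1 against cultures prepared as follows. Complete four to six days of BMP, MEK and WNT inhibition, preferably six, before giving doxycycline for two days. Replate in standard Neurobasal with B27 lacking vitamin A, and introduce Plus only seven days later. By then it promotes activity while leaving regional gene expression largely intact.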